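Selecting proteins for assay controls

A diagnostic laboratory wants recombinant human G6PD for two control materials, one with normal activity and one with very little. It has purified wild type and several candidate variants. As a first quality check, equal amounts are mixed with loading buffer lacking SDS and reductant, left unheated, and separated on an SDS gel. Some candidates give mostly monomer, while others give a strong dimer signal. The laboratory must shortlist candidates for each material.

A quick assignment of dimer-rich candidates to the normal control could reverse the two materials. Although G6PD monomers are inactive, working enzyme dissociates during this separation to around 70% monomer. Severe variants that bind structural NADP+ poorly tend to survive as a defective dimer of lower mobility.

Incubate all candidates identically and obtain at least three independent runs. Measure background-corrected intensities for the top (T), middle (M) and bottom (B) bands near 116 kDa and for monomer (U). Then calculate:

Top fraction = T / (T + M + B + U)

Calculate the other fractions likewise, and test each against wild type by one-way ANOVA with Dunnett's test. A raised top fraction with depleted monomer nominates a protein for the deficient control. A wild-type pattern does not qualify it for the normal control, because mildly deficient variants often share that pattern.

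Experience differs among laboratories. Before assigning either material, check specific activity, thermostability and size-exclusion behavior, and confirm that the shift is absent on a fully denaturing gel.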